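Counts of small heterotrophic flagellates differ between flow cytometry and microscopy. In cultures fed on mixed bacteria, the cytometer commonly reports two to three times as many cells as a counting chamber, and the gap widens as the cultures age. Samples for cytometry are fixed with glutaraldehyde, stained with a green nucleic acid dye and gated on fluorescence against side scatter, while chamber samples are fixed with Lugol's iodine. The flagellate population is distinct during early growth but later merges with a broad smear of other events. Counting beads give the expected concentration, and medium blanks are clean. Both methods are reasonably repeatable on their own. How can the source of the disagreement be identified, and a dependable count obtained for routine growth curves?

The cytometer is most likely overcounting, because bacterial clumps and debris accumulate with age and enter the flagellate gate. Beads and clean blanks cannot reveal this. Chamber undercounting may contribute, since Lugol's can shrink cells and those within flocs are easily missed.

To identify the source, use both a young and an old culture:

- Run an age-matched, bacteria-only culture through the same protocol. Events in the flagellate gate demonstrate false positives.
- Count the glutaraldehyde samples by epifluorescence, using DAPI on black 0.8 µm polycarbonate filters under gentle vacuum. Visible nuclei distinguish flagellates from clumps, making this the reference count.
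- Count both fixatives in the chamber. Lower numbers in Lugol's point to fixation loss or poor recognition.
- Run a dilution series. Corrected counts that change with dilution suggest coincident bacteria, which dilution to a few hundred events per second should reduce.

For routine curves, trigger on green fluorescence, tighten the gate using the bacteria-only control and add forward scatter and pulse width to exclude aggregates. Keep mixing, fixation and staining times constant. If overlap persists, try LysoTracker Green on live samples, as it labels acidic food vacuoles.

Accept cytometry over the period where it agrees with the reference within about 20 percent. Otherwise use microscopy for the whole curve, counting around 400 cells for 5 percent counting error. A fixed correction factor will fail because the bias changes with age.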